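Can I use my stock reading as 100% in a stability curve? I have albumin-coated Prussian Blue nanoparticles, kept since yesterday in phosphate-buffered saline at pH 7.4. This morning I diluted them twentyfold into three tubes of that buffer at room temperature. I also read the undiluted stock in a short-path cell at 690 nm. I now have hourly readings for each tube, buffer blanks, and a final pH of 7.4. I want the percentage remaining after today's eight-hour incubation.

Convert the stock reading to the dilution and path length of your samples, and use that as 100%. With blanks subtracted, the calculation is:

Reference = stock absorbance × (sample path length / stock path length) / 20.

Percent remaining = 100 × sample absorbance / reference.

A stock reference causes trouble when the particles move from mildly acidic water into neutral buffer. Within seconds, their band shifts to shorter wavelengths and drops by roughly a fifth. That change is reversible, but a water reference counts it as decomposition, so such experiments need a reference read in the buffer immediately after mixing.

Your stock was already in the assay buffer at pH 7.4, and the pH stayed there. Dilution therefore caused no such step, and your plan is sound, provided all readings were within the instrument's linear range.

Calculate each tube separately and plot the mean and spread. Describe the result as relative to this morning's material, since absorbance is a proxy for intact particles and the ratio cannot show anything lost overnight.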